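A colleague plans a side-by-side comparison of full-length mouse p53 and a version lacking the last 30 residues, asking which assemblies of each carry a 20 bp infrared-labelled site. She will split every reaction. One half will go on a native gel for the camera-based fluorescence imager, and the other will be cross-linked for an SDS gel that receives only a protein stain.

The SDS gel belongs in the imager too. Both constructs retain short duplexes through cold SDS-PAGE after gentle fixation, however poorly glutaraldehyde reacts with the DNA itself. Her split design puts size and DNA on separate gels whose bands are hard to match.

She should fix with roughly 0.025% glutaraldehyde for 20 minutes at 25°C, load without heating after equal times in SDS, and run at 4°C. She should then image the dye, stain that same gel, and compare the constructs by which tetramer multiples carry label.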